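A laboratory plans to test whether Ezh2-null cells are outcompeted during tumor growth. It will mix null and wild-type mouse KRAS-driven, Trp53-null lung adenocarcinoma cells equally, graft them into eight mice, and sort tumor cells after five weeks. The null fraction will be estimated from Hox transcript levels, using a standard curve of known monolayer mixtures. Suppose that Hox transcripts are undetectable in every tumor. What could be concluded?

The method counts cells of one genotype by a trait, and calibrates that trait in surroundings unlike those of the test. A mutation travels with the cell, but its effects on transcription may not. Wherever a marker depends on the environment, its disappearance can mean either that the cells have gone or that they have stopped displaying it.

Here the marker is Hox RNA, calibrated on plastic and read in tumors. In this model Ezh2 deletion raises Hox expression in monolayers, whereas null tumoroids and sorted tumor cells leave it off. Even a tumor made wholly of null cells could therefore score as containing none. The estimate would err low, and the laboratory could wrongly declare Ezh2 essential for tumor growth.

Nothing can be concluded about competition, because the genes that respond to Ezh2 loss depend on the growth system. The probable basis is uneven loss of H3K27me3: null tumoroids preserve it at Hox and other master-regulator promoters, while lineage genes such as Foxp2 lose it and are induced.

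The laboratory should measure the deleted and intact Ezh2 alleles in DNA from the starting mixture and the sorted cells, and stain sections for EZH2 and H3K27me3. The Hox genes should be reported as unexpressed, which is the expected result in tumors of either genotype.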